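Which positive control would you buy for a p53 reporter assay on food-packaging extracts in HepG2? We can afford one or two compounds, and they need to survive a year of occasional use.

I'd buy etoposide and, as the second compound, benzo[a]pyrene. Etoposide activates p53 through DNA damage without needing metabolism, so it makes a dependable control for every plate. Run 0.3 to 30 µM once, then use a concentration that gives clear induction with at least 70 to 80% viability, probably 5 to 10 µM at 24 hours.

Benzo[a]pyrene shows that your HepG2 cells can still activate a promutagen through CYP1 enzymes, which matters when you report an extract as negative. Try 1 to 10 µM for 24 to 48 hours. Both are carcinogens, so buy small amounts and dissolve them in the supplied vial to avoid weighing.

Make 10 to 20 mM stocks in dry DMSO and freeze single-use aliquots in the dark, ideally at −80 °C, where they should last the year. Match the final DMSO to your samples, at 0.5% or less.

If you plan to add S9, cyclophosphamide is a better second purchase because its response depends strongly on that activation. Store it as a dry, refrigerated powder and dissolve it fresh. Nutlin-3a is useful for checking the reporter itself, but bypasses damage sensing.

Spike a few wells of each extract with etoposide too, since packaging extracts can suppress the signal and look falsely clean.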